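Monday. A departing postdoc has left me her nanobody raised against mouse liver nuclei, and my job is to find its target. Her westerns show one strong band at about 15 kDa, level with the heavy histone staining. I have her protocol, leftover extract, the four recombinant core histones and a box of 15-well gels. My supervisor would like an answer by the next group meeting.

My instinct is to try the histones one by one, but that assumes the epitope sits on a single chain. Overlapping H2A and H2B can probably reassemble as SDS leaves the membrane, so a dimer binder could have made her band. I'd get empty lanes and go chasing modifications. Natural pairs therefore belong on my first gel.

| Lanes | Contents |
|---|---|
| 1, 2 | Ladder, extract |
| 3–6 | H2A, H3, H2B, H4 |
| 8 | H2A + H2B |
| 9 | H3 + H4 |
| 10 | All four |
| 13–15 | Ladder, extract, all four |
| 7, 11, 12 | Sample buffer |

That order stops spillover from uniting partners. I'll borrow preassembled complexes or make equimolar mixes, starting around 0.5–1 µg per histone and adjusting to the histone staining in an extract load that gives signal. Each protein's amount must match wherever it appears.

I'll copy her electrophoresis and transfer exactly, since improved resolution might remove the overlap. After checking with Ponceau, I'll cut down lane 13. Lanes 1–12 get nanobody, and the offcut gets only detection reagents.

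If an individual histone reacts, it is enough for binding. If a pair reacts without either component, the partner is required. If only the full mixture reacts, I'll drop one histone at a time.

Next comes an overlay. I'll blot the partners separately, bathe duplicate strips in soluble partner or buffer, wash, and probe. Only strips given the missing partner should respond.

For ELISA, I'll coat singles, H2A–H2B dimers, H3–H4 tetramers and nucleosomes, diluting serially from about 10 µg/mL. An irrelevant nanobody will show background, and conventional histone antibodies will verify that negative subunits are present. Variants, modifications and other proteins move up my list if complexes fail too.

With just one nanobody as precedent, I can't say how likely this is. Nor would dependence tell me whether ours touches both chains or one shaped by the other.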